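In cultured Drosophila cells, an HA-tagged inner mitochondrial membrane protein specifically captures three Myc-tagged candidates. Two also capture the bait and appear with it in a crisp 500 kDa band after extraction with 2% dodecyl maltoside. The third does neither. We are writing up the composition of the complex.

Each result records what survived handling. Antibody capture can fail from one side even for a subunit, so the reverse experiment excludes nothing, and native co-migration carries more weight. Yet a complex stripped of one component by detergent can still run crisply. It follows that you should dilute the detergent in steps to below 0.08% before rejecting, retagging or calling the third candidate merely associated. Blot both tags, with untagged lanes to reveal large anti-HA background bands, and accept reproducible co-migration. Laboratories disagree about where stripping begins, so find your own threshold.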